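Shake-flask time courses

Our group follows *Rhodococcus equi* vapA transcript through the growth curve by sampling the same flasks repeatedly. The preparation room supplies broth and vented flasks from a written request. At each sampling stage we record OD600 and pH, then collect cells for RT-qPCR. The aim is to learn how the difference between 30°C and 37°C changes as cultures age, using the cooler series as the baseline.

1. Request "glass" by name for every flask and starter tube. This matters most, because "vented flask" may get you plastic. Some plastics push vapA up by dozens of times at 30°C, erasing most of the contrast despite correct temperature and pH.

2. Shake starters overnight at 200 rpm and 30°C in brain heart infusion near pH 7. These conditions keep expression low without alkaline broth.

3. Inoculate 25 ml per loosely capped 250 ml glass flask at an OD600 of 0.1. Run three independent cultures at each temperature so that you can estimate variation.

4. Choose sampling times from a pilot growth curve, because comparisons need matching growth phases. Confirm that pH has not dropped, since acidity also raises vapA.

5. Stabilize RNA promptly. A quick spin in plastic is reasonable, but waiting there gives live cells time to respond.

6. Compute Q = A^(Cq of the 30°C glass culture − Cq of the test culture) for each gene, with A as the measured amplification factor per cycle. To correct for RNA input, divide the vapA value by the geometric mean Q of stable references, such as gyrB and gapdh.

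7. Look for a contrast of around a hundredfold, and derive limits from your replicates. The cool cultures should have little but measurable transcript and no VapA immunoblot band. Investigate the flasks first if the contrast is weak.

8. Qualify any unavoidable plastic lot by lot, because a product's behavior varies. Run several vessels against glass at 30°C with identical fill and shaking, and log and use only lots that agree within replicate variation. Solvent washing is unreliable. Autoclaving, siliconizing or using PTFE may help, but each needs the same check.

The evidence is limited to overnight tube cultures from one laboratory. The effect's size in flasks or during exponential growth is unknown, so make the step 8 comparison at each stage you sample.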